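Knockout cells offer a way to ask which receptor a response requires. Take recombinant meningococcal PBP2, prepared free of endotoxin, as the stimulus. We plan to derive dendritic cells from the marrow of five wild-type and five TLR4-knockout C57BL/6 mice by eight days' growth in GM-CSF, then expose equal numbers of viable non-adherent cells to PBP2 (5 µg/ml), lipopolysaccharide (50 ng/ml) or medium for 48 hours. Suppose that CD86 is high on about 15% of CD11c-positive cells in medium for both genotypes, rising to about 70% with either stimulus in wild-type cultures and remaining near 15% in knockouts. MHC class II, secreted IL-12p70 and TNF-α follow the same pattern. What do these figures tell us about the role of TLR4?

Your knockouts fail to respond to both stimuli, so it is fair to ask whether they can mature at all. Lipopolysaccharide also needs TLR4, so it confirms the phenotype without answering that. However, you plated equal numbers of viable cells, they express CD11c, and their resting CD86-high fraction matches wild type. TLR4 isn't needed for differentiation in GM-CSF, and its loss leaves other maturation pathways intact. A general failure would have to affect cultures from all five mice while sparing their baseline phenotype, which is unlikely. A CpG well would demonstrate competence directly, but your reading doesn't hinge on it.

I also considered what else the materials might do. GM-CSF, serum, plastic and pipetting can all nudge these cells towards maturation, but the medium controls share them and sit at 15%, leaving ample room for a response. Antibodies can bind Fc receptors, but that wouldn't explain the matching pattern in secreted cytokines.

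The protein preparation is the one input those controls don't share. Endotoxin would reproduce this exact pattern, and roughly 1 ng/ml, or 0.02% of the protein by mass, could matter. You have prepared it endotoxin-free, though, so provided that describes the final stock, this explanation is removed. Bacterial lipoprotein or DNA would act through TLR2 or TLR9 and should stimulate the knockouts too, which you don't see. Nor would ordinary residual buffer salts be expected to cause strong, TLR4-dependent maturation.

These figures therefore support the conclusion that TLR4 is required for PBP2-induced maturation of these dendritic cells, including CD86 and MHC class II upregulation and IL-12p70 and TNF-α secretion. With knockouts staying at baseline, the dependence is essentially complete at 5 µg/ml and 48 hours. Whether PBP2 binds TLR4 directly, or needs partners such as MD-2 or CD14, is a separate question.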